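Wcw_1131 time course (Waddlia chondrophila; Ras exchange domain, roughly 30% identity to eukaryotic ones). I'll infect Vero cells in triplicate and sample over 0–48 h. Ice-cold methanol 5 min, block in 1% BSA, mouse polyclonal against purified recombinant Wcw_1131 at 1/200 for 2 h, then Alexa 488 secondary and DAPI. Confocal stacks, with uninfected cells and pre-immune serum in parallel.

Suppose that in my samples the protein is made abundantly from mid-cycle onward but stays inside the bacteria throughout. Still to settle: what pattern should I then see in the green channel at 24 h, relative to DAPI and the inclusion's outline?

By 24 h, Waddlia should have multiplied into sizeable inclusions containing many replicating bacteria, which DAPI will show as clusters of small spots in the host cytoplasm. An abundant protein retained in those bacteria should follow their distribution, provided the antibody can reach it. Poor access could leave them dark, but methanol extracts lipids from both host and bacterial membranes, and the replicating forms are readily permeabilized. The tougher elementary bodies may stain less well, which matters more late in the cycle.

Cross-reaction with host proteins also deserves thought. Waddlia vacuoles are closely wrapped in mitochondria and endoplasmic reticulum, so a recruited host antigen could give a rim resembling secreted protein, and pre-immune serum would not reveal antibodies raised by the immunization. However, 30% identity across one domain usually leaves few shared surface epitopes. To change the picture, a host protein would have to bind the serum well, gather at the inclusion and rival an abundant bacterial antigen, while remaining inconspicuous in your uninfected cells. That combination is unlikely.

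At 24 h you should therefore see bright green, bacterium-sized dots or grape-like clusters within the inclusions, coinciding with the bacterial DAPI signal. Green may extend slightly around each DAPI spot, since DAPI marks only the nucleoid, and tightly packed bacteria may merge into a filled patch. Bacteria against the inclusion edge can make that edge look beaded, but each bead should have its own DAPI signal in single optical sections. There should be no separate continuous green outline, and no signal above background in the host cytoplasm or nucleus. As you have no membrane marker, the inclusion's outline will be inferred from the edge of the bacterial cluster, and the green should stop there. Uninfected and pre-immune samples should show only background.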